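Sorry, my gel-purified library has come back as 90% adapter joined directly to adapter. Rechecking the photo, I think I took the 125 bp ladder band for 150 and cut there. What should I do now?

That cut would explain it, since adapter dimer runs at about 120 to 130 bp in many Illumina preps. It's an easy slip and often recoverable, depending on what you have left.

1. If you kept the gel, cut out the correct region, elute overnight and precipitate with glycogen. Bands diffuse, so do this promptly.

2. If you have unpurified PCR product, run it on a fresh 6% polyacrylamide TBE gel with ladder on both sides. Cut at your expected library size, staying clear of the dimer.

3. If you have cDNA or ligation product, repeat the PCR with the original cycle number and purify as above.

4. If only the purified library remains, I'd remake it. The other 10% is probably biased towards very short inserts, so deeper sequencing is a last resort for irreplaceable samples.

First check the photo for product at the true 150 bp position. If there is only dimer, the ligation needs attention too, so check your input and try half as much adapter.

Run a little of the failed library as a dimer marker, a few lanes from your sample, and keep the neighbouring slices. Before resequencing, check on a Bioanalyzer or TapeStation that dimer is no more than a few percent.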